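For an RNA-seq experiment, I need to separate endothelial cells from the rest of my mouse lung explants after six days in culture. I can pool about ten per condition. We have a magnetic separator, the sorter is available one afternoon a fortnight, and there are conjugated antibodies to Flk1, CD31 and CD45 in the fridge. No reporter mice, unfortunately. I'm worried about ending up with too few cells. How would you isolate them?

I'd use the magnet, depleting CD45-positive cells and then selecting for CD31. You can harvest on day six regardless of the sorter, and CD31 is brighter and tolerates digestion better than Flk1. Flk1 (KDR) staining can also be unreliable in cultured lungs even when endothelium persists, so selecting on it might miss cells. Buy beads against your antibodies' conjugates, provided the two differ, or use direct CD45 and CD31 beads.

Digest each pool in 1 mg/mL collagenase I with 0.1 mg/mL DNase I for 20 to 30 minutes at 37°C, pipetting gently every ten minutes. Avoid trypsin, which can strip the epitopes. Pass through a 40 µm strainer, then keep everything cold in PBS with 0.5% BSA and 2 mM EDTA. Add Fc block, deplete, and run the CD31 selection over two small columns. Keep the flow-through as your non-endothelial fraction.

Plan for thousands to tens of thousands of cells, which is enough for a low-input kit such as SMART-Seq. Use BSA-coated tubes, minimise spins and lyse immediately for micro-column RNA extraction. Aim for at least three independent pools per condition.

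Do one practice run on day-six explants, counting cells and checking enrichment by qPCR for Cdh5, Epcam, Col1a1 and Ptprc. If yield or purity is poor, time your cultures to the sorter afternoon and collect live CD31-positive, CD45-negative cells straight into lysis buffer. Sorting is also better if treatment greatly changes endothelial abundance, since unequal contamination can mimic differential expression.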